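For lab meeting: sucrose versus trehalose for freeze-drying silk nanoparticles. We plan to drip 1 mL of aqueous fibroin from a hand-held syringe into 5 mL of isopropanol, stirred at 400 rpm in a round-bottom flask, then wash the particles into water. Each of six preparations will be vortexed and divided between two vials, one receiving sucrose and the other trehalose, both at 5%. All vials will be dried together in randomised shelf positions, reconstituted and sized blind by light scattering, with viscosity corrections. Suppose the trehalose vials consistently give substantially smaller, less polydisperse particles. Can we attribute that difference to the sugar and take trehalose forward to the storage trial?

To credit the sugar, we need the paired vials to start with the same particles, experience the same drying and be measured fairly. Hand dripping looks like the weak point, because drop size and rate can change particle size considerably. But to fake a trehalose advantage, the finer material would have to land repeatedly in the trehalose vials. We vortex and split each preparation, so variation from dripping, stirring or residual isopropanol is shared within each pair, and chance differences in splitting are unlikely to give a large effect in the same direction six times.

Could the dryer or the measurement favour one sugar? Edge vials run warmer, but we randomise positions within a common run. Viscosity changes the apparent diameter, but we correct for it, and blinding guards against selective handling. If we weigh trehalose as the dihydrate, we add about a tenth less sugar, which would hardly explain better protection.

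The strongest alternative is that sucrose partly collapses during drying, since its freeze-concentrated glass softens a few degrees below that of trehalose. The particles could then aggregate in sucrose although a colder cycle might have spared them. Yet that would still be an effect of the sugar under our drying conditions, which is what we are selecting for. Nor do we need the starting size to rank the sugars, since each pair shares it. Whether the advantage lasts is for the storage trial to answer.

With a substantial, consistent difference, there is little risk that something other than the sugar is responsible. We can attribute it to the sugar at 5% under this cycle and take trehalose forward as planned.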